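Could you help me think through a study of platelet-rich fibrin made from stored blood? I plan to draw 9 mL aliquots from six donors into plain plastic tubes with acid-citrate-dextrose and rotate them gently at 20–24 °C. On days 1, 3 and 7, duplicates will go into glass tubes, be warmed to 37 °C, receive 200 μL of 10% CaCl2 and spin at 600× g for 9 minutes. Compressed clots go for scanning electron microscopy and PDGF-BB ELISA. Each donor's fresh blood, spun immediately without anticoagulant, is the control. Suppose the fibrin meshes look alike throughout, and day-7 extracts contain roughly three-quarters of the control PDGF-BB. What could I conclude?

I'll start with whether the calcium suffices. Assuming about 1.2 mL of ACD-A within each 9 mL, I have roughly 135 μmol of citrate against 135–180 μmol of added calcium, depending on the hydrate. That should restore clotting. Glass activates coagulation over minutes, comparable to the spin, and the supposed meshes show that it worked.

Next I wonder whether a week of rotation leaves enough platelets. Some will clump, stick or fragment, but citrate and acidity suppress aggregation. A tube holds roughly two billion platelets, while a complete monolayer on about 40 cm² of wall would take a few hundred million, and actual coverage is probably much lower. The mesh comes from plasma fibrinogen, which is stable over this period, so even substantial platelet loss would leave a matrix. Fuel is tighter: roughly 20 mM glucose, consumed at perhaps 2–4 mM daily, could run low by day 7 as lactate accumulates. I would expect tired platelets and some PDGF leakage into plasma. However, recovering three-quarters of the PDGF-BB argues against wholesale loss.

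Then there is dilution. Those 9 mL contain only about 7.8 mL of blood, so against 9 mL of fresh blood, perfect preservation would give about 87% per clot. Your 75% would then be roughly 86% per millilitre of original blood. That changes the size of the storage loss, though not the overall reading. The day-1 samples, which share the dilution and recalcification, are the best reference for further decline.

I would conclude that blood stored this way for seven days can still form platelet-rich fibrin with a similar microscopic mesh and most of the fresh PDGF-BB content. I would report the 75% alongside the figure corrected for blood volume, since only part of the shortfall need reflect storage. Platelet viability, healing activity and sterility for clinical use would remain untested.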